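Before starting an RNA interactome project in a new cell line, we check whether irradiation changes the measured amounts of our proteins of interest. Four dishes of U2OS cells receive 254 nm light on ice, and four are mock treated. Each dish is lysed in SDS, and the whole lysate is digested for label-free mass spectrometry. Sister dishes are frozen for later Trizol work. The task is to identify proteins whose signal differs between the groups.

1. Check what was measured. UV raises free-protein recovery at a Trizol interphase, which is why binding claims need isotope-labeled cells pooled before extraction and an RNase gel shift. These samples are whole lysates, so there is no interphase carryover and separate controls are appropriate.

2. Log-transform and normalize the intensities to correct loading differences.

3. Compare groups with moderated t-tests, using dishes as replicates, and control the false discovery rate because many proteins are tested.

4. Report fold changes with confidence intervals, since these answer the question directly.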